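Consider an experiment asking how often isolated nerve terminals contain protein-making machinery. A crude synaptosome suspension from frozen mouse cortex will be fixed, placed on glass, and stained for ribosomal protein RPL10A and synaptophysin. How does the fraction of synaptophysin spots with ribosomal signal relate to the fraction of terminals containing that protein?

Overlap comes from true residence, chance neighbors, fixation clumps and existing aggregates. Dilution tests only the second contribution, and an unfixed comparison only the third.

Formaldehyde produces the third even when cold, short and quenched. Going by unscored images, the crosslinker EGS does not. Hence use EGS (2–2.5 mM in PBS, 10 minutes), quench, and collect on positively charged glass.

The fourth grows with pelleting and time, so minimize both. Expose it by mixing differently dyed aliquots before processing. If two-color particles appear, cut handling and repeat before equating overlap with residence.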